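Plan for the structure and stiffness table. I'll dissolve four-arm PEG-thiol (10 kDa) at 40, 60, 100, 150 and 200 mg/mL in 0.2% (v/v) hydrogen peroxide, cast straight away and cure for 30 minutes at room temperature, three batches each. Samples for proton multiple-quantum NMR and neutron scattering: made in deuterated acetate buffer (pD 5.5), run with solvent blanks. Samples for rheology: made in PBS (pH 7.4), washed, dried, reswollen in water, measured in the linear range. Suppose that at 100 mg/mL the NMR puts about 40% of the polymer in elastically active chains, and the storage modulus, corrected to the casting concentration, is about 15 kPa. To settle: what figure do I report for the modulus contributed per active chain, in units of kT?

At 100 mg/mL there are 10 mM stars, which could form 20 mM bridging chains. If 40% are active, their concentration is 8 mol/m³, and one kT per chain gives about 20 kPa. The measured 15 kPa would then imply 0.76 kT per chain, provided that NMR and rheology describe the same network.

A thiol end has quite different histories in the two preparations, because it reacts with peroxide as the thiolate. With a pKa of roughly 9 to 10, it is deprotonated around 1% of the time in PBS. In excess peroxide it probably finds a partner within minutes, so curing is well advanced by half an hour. Washing then removes unattached stars, while drying crowds the remaining ends together in air, allowing further disulfides to form.

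At pD 5.5, the same end spends roughly a hundredfold less time as thiolate and needs hours to react. After 30 minutes, many arms will still be dangling or belong to free stars. Nothing quenches the peroxide, so they keep coupling while awaiting measurement and inside the spectrometer. A long wait could narrow the gap, but the plan does not ensure this, and 40% most likely describes an incompletely cured network.

The mismatch is large enough to alter the interpretation. If the rheology gel were 60% active, the result would be 0.50 kT, the phantom-network value for four-arm junctions, and at 80% it would be 0.38 kT. Correcting to the casting concentration cannot correct connectivity.

No modulus per chain should be reported from this pairing, and 0.76 kT is probably an overestimate. The NMR and scattering samples should be remade in deuterated phosphate buffer matched for thiolate fraction, cured to a plateau, and washed, dried and reswollen like the rheology samples. Better still, one PBS-cured batch can be reswollen in D₂O and divided among all three measurements, using its measured polymer concentration in the calculation.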